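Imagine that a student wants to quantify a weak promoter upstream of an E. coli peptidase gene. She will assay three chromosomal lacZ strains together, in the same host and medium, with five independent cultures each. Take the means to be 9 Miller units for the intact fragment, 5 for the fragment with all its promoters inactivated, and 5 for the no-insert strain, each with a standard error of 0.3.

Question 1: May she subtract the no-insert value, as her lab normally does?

Answer: Yes, she should subtract it as planned. The activity is 9 − 5 = 4 Miller units. Its standard error is the square root of (0.3² + 0.3²), or about 0.4.

Question 2: When does that subtraction give the wrong impression of a weak promoter?

Answer: It does so when the background beneath the promoter differs from the reading of the empty reporter. In E. coli chromosomal lacZ fusions, a fragment with its promoters disabled can give only about half as much signal as the no-insert strain. Taking away the larger number then removes real activity along with the background, and a functioning promoter can come out at zero.

Question 3: Which fact decides the matter for this student, and what should she conclude?

Answer: Her inactivated fragment and her no-insert strain both read 5 in the same assay. The two estimates of background agree, so the lab's normal calculation loses nothing. She should report an active promoter contributing about 4 Miller units, with a standard error of 0.4.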